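A treatment that injures cells can counterfeit the effect under study. Arabidopsis embryos placed on the hormone synthesis inhibitor yucasin straight after dissection can all die, for unknown reasons. Their failure to produce new embryos then looks like an absolute need for the hormone.

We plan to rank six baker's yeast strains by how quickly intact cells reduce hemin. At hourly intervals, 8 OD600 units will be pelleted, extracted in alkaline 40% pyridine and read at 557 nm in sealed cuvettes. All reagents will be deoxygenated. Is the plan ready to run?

Both designs expose cells to something they may not tolerate, with a readout that cannot distinguish damage from function.

| Part | Embryos | Yeast |
|---|---|---|
| Exposure | Immediate yucasin | 40% pyridine |
| Injury | Death | Probably lysis, releasing reductants |
| Reading | No yield | Climbing ferrous signal |
| Overstated | Hormone requirement | Hemin reduction |

A fragile strain might thus rank as the most active. Embryos are protected by a day's delay, but yeast need a lower concentration: signals are fairly stable at 10–20% pyridine, even with NaOH. Revise the extraction first.

- Strip bound heme with 10% pyridine in 0.2 M NaOH for 1–2 minutes.
- Pellet the cells immediately at full speed.
- Bring only the cell-free supernatant to 20% pyridine for reading.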